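A method that reaches only some of its targets makes them look less important than they are. I met this twice in today's reading.

When mast cells are electroporated with a gene and secretion is measured from the whole well, cells that missed the DNA keep secreting normally. If half miss it, roughly half the effect disappears.

When young cortical neurons are classified by injecting tracer along their descending axons, small injections miss the earliest-born group. Assigning every unlabelled neuron to the other class can reverse the apparent birth order. Both errors take coverage for granted.

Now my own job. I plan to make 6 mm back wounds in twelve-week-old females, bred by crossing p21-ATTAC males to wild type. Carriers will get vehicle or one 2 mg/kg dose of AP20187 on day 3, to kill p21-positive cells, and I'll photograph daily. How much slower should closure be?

I too am assuming full coverage, and any cells I miss will keep working. Survivors are my untransfected mast cells, and calling them dead is like trusting the tracer. My cross gives only heterozygous carriers, and my schedule spares everything for three days. I might see no delay and wrongly dismiss these cells.

This dose can slow closure in homozygotes yet fail in heterozygotes, probably because one copy supplies too little caspase. Wound edges also make p21 from stored mRNA in as little as 90 minutes, and the cells seem to matter most early. Labs disagree, so I need my own check. I'll breed homozygotes, confirm them by genomic qPCR and dose just before wounding. Then I'll stain for p21 protein at 24 hours, counting dermis and epidermis separately, and compare closure on days 1–3.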